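A deadline fitted to quick responders makes slow ones look incapable.

Antibiotic-resistant E. coli mutants usually form colonies near a spot of drug within two days. Under sulfonamides they grow so slowly that the zone can still be empty then, and plates need about a week.

In dissected fly brains, firing driven by light or heat induces activity genes within an hour. High potassium needs about 90 minutes, for unknown reasons, and seems weak at 60. In both cases, a borrowed schedule hides a real response.

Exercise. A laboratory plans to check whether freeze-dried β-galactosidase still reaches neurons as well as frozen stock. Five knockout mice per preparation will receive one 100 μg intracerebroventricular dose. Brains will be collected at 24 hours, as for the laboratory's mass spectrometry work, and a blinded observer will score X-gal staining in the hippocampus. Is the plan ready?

Solution. The collection time is inherited from another measurement, so it may expire before this one has anything to show. Bulk spread through the brain is the quick responder, like ordinary resistant colonies or light-driven genes. Accumulation in neurons is the slow one, although no shared mechanism is implied. Both preparations would probably score near zero, so good material could be rejected or a real difference missed.

The schedule needs changing. After one dose, activity is mainly perivascular for the first day and becomes visible in hippocampal neurons by 48 hours. Collect both main groups at 48 hours. That figure rests on limited evidence, so place any additional animals at 72–96 hours in case arrival is slower. Include wild-type and untreated knockout sections, and score neurons separately from vessels. If either preparation stains only vessels, test it at a later time before failing it.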